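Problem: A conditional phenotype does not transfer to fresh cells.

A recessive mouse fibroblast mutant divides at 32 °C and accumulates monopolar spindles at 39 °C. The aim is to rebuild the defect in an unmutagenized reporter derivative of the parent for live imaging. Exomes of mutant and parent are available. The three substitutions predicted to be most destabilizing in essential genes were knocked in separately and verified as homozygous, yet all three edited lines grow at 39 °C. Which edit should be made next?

Possible cause: The shortlist assumed that heat damages the mutant protein. Heat can also make cells depend on a protein they otherwise manage without. In that case the right edit may be a plain knockout, in a gene that screens at 37 °C label nonessential.

Remedy: Identify the gene by complementation before making more knock-ins.

1. Confirm the failing stage by staining DNA, tubulin and actin after about 24 hours at each temperature.
2. Return to the full variant calls. Retain homozygous or hemizygous changes missing from the parent, including missense changes and in-frame indels. Above all, restore every stop, frameshift and canonical splice change, wherever it lies in the gene.
3. Order the genes by relevance to spindle pole separation and adjacent processes, such as centrosome duplication. Rely less on annotation if staining shows only a vague arrest.
4. Build a cDNA panel from two groups. One contains essential genes altered at conserved residues. The other contains truncated or badly damaged genes, with no penalty for being dispensable. Take the strong spindle candidates from each, then share out the remaining places.
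5. Move up any gene also hit in an independent mutant. Leave in genes with paralogs, which may not compensate, and missense proteins that look normal in routine assays.
6. Require wild-type cDNA, but not mutant cDNA, to restore growth and bipolar spindles at 39 °C. Blot the mutant at 32 °C to see whether the protein is already missing.
7. Disrupt the gene in the parent, recover clones at 32 °C, and compare them at 32, 37 and 39 °C.

If the knockout is heat-sensitive and re-expression corrects it, use a knockout for imaging. If the gene proves necessary even at 32 °C, knock in the exact allele. Mammalian evidence for heat-sensitive nulls is narrow, so let this test decide.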